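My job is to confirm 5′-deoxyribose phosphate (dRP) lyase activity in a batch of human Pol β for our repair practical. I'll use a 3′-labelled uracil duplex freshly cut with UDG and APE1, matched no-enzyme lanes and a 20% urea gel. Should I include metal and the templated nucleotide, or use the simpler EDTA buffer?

Spontaneous loss of the fragile sugar is the obvious concern, but the matched lanes will let me subtract it.

The simpler option cuts one activity off from the enzyme's others. That can make a good enzyme look poor if it relies on an earlier step to put the substrate into shape. *Bacillus subtilis* LigD behaves that way on this very DNA. It shows release only after the one-nucleotide gap is filled, so it needs Mn²⁺ and templated nucleotide, or else a pre-filled nick.

For that to affect me, my enzyme would have to depend on prior filling. Mine is Pol β, which removes dRP directly from the open gap and needs no metal to do so. Blocking synthesis takes away nothing that this test requires.

I'll use the EDTA buffer without nucleotides, stabilise with borohydride as usual, and read release against the no-enzyme lanes.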